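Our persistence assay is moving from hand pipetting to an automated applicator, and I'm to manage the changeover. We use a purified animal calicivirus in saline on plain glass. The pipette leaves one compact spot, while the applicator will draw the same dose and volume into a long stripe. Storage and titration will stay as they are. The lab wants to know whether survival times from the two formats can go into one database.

Equal doses won't make these formats comparable. For purified feline calicivirus on plain glass, the time to undetectability is set by infectious units per wetted area, and I should plan on that for our assay. A stripe covering ten times the spot's area should last only about a fifth as long. Anyone browsing the database could conclude that the machine damages virus.

First I'll image both deposits with a scale bar and log how long each takes to dry. Dividing concentration × volume by the measured area gives each one's density.

Then I'll take the hand spot's density as my target and load the applicator at target density × stripe area / dispensed volume. A stripe with four times the area needs four times the concentration. If our stock is too weak for that, I'll shorten the stripe. The total doses can differ, since deposits of equal density last about equally long.

I'll add area and density fields to the database, run the matched formats side by side to the same detection limit, and pool them only once that run shows agreement.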